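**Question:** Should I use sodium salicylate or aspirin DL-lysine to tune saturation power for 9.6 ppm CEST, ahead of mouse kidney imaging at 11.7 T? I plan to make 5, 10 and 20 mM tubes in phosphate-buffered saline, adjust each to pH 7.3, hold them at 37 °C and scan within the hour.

**Best answer:** Exchange rates vary with pH, but you are matching that across tubes.

The remaining choice is between a detectable molecule and its silent precursor. A precursor can win if something converts it quickly and more of it reaches the place being measured. In mice, esterases turn aspirin into salicylate within minutes, and it can give roughly three times the kidney contrast of sodium salicylate, probably through better delivery.

Your tubes, however, contain only buffer. Without esterases, aspirin hydrolyzes slowly, so most of it would still lack the phenolic proton when you scanned.

Use sodium salicylate, which gives you the full, known concentration of that proton immediately. Make the three tubes as planned, and sweep the power through a range that includes 6 µT.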